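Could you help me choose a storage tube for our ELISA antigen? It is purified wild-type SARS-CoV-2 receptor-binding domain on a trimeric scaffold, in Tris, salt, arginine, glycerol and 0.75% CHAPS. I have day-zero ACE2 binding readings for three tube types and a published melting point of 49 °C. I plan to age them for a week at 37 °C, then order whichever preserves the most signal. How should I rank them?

Rank them by binding retained near 25 °C, relative to frozen aliquots. CHAPS appears to lower this antigen's melting midpoint from about 49 °C to 37 °C, so your plan would compare tubes holding half-unfolded protein. First record a tryptophan fluorescence melting curve with and without CHAPS. Set the incubator 10–12 °C below your formulation's midpoint, and below where unfolding begins. That check matters because CHAPS is not the proven cause, and findings elsewhere are mixed: detergents stabilise some proteins and destabilise others. Remeasure whenever either changes.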